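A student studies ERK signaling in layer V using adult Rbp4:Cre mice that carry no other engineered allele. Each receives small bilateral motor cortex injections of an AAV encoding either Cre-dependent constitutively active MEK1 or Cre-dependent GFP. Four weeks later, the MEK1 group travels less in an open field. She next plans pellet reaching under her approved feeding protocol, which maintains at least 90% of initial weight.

**1. How does this group difference arise?**

MEK1 is activated only where Cre and the construct meet, and distance reflects the consequences for the whole animal.

**2. When would the liver complicate matters?**

With an inherited MEK1 allele, Rbp4:Cre also acts in liver, enlarging it. Rationing then risks death, and inactivity may be systemic. Here, the construct was delivered locally to cortex, sparing the liver.

**3. How should she proceed?**

She should use her standard restriction with routine monitoring, and interpret reduced distance as an effect of manipulating the targeted layer V neurons.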